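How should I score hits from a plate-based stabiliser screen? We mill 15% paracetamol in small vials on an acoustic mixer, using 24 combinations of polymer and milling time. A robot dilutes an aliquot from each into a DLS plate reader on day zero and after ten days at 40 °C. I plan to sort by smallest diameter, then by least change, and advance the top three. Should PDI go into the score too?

**Accepted answer:** Adding PDI won't rescue that score. You need a pass-or-fail microscopy check ahead of it.

Paracetamol dissolves appreciably in water, so material can migrate from the finest particles onto large crystals, and your incubator speeds that up. Those crystals can lie beneath the robot's tip or sink in the well while the remaining nanoparticles give excellent readings. Sorting smallest first could promote your most vulnerable formulations.

Go back to the source vials, resuspend them and view undiluted drops at 200× and 500×. Photograph the same number of fields each time, and avoid evaporation. Fail anything with needles longer than 2 µm, and note other obviously grown crystals too, since shape varies between drugs. Do this on day zero, setting those failures aside, and again after ten days sealed at room temperature and 40 °C.

Apply your DLS score only to the survivors, using drug-saturated diluent filtered at 0.1 µm. Remake the winners and check them in the intended vehicle. If nothing survives, try milder milling and more steric polymer. There is no established safe diameter to substitute for looking.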